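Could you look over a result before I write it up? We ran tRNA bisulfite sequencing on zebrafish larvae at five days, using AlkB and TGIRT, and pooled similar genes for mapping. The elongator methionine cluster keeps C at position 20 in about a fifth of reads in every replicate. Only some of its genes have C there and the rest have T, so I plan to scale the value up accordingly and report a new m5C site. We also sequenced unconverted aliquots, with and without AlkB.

A signal like this can arise entirely from the genes with T. Their U20 probably carries acp3U, which AlkB leaves intact. TGIRT often inserts G opposite it, so the read shows C in every replicate.

Please hold off on scaling. Retention is approximately f·m + (1−f)·e, with f the share of C20 transcripts, m their resistant fraction, and e the rate at which U20 reads as C. If f and e were both one half, you would see 25% without any methylation, and scaling would make it 50%.

Assign reads to genes using differences away from position 20, never that base itself. Take f from your AlkB-only library, and measure e in its U20 reads. If the genes are inseparable, look for AlkB-resistant mismatches in clusters encoding only U20.

Claim m5C only if assigned C20 reads retain C after bisulfite, or the pooled value clearly exceeds (1−f)·e. Otherwise, report likely misincorporation at a modified uridine. The acp3U identity remains an inference until confirmed independently, for example by mass spectrometry.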